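A constraint that I never test can reappear as an error in something I estimate. Today's reading was on probing detergent and polymer films with neutrons. Samples differing in hydrogen isotopes are normally assigned identical structures, but their submerged layers can differ, possibly because deuterium changes how they assemble. Forcing one answer can warp the fitted layers, whereas letting coverage vary exposes the disagreement. That seems a risk for any assumption inherited with a method.

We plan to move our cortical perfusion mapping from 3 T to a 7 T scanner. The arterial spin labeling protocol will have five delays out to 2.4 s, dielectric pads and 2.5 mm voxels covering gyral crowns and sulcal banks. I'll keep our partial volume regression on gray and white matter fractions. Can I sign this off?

My inherited constraint, matching their identical structures, is zero difference signal in cerebrospinal fluid (CSF). The gray matter coefficient is what would bend. At 3 T, label lingering in CSF raises it by roughly 10% in cortex and 30% in choroid plexus. I suspect overestimation at 7 T too, which could pass for high perfusion along sulci, but I can't assume those sizes.

Before signing, I'll make CSF a standard third column, solving over 5×5 voxels at each delay. I'll compare fits with and without it in 10% bins of gray matter fraction, where the difference should shrink toward pure gray matter. Whereas their freed coverage is a result, my CSF coefficient is only a nuisance term. It picks up arterial signal, so I won't use it to measure blood–CSF exchange.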